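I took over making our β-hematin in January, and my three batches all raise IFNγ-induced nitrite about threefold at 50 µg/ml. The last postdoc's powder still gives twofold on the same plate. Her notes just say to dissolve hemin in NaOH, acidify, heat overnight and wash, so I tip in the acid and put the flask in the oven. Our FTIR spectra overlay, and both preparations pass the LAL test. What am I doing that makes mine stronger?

Most likely you are making smaller crystals, and my first suspect is tipping in the acid. Fast, unstirred acidification favors aggregates of roughly 0.1 µm crystals, against the parasite's 0.5 to 1 µm. These can boost nitrite more in mouse macrophages, probably through greater surface per microgram. FTIR can look identical for both. Her notes don't say how she added it, though, so this needs testing.

1. Acidification and heating may differ. Dissolve 500 mg hemin in 100 ml degassed 0.1 M NaOH, stirring gently for 30 minutes. Split it, tip propionic acid into half, and add it dropwise over 20 minutes with stirring to the rest. Bring both to the same measured pH, about 4, and heat them together, unstirred, at 70°C for 18 hours. Hotter annealing also favors nanocrystals, so record the liquid temperature.
2. Your washing may leave more unconverted heme, which FTIR can miss in small amounts. Wash some of both powders with 0.1 M sodium bicarbonate at about pH 9 until the washes are colorless, then with water, and retest.
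3. Her powder may be more clumped from drying or storage, or hold more salt or water per milligram. Bath sonicate both identically, dissolve a sample of each in NaOH, and match doses by heme absorbance near 385 nm.

I would look at both by scanning electron microscopy first, and do the washing, sonication and dose matching meanwhile, since they need no new synthesis. Compare both at 12.5 to 100 µg/ml, with and without IFNγ, and spin the supernatants before the Griess assay. If the gap survives, run the split batch. Smaller crystals and higher activity in the tipped half would make a convincing case. Broad powder X-ray diffraction peaks would also point to nanocrystals.

Three consistent batches suggest that your method is reproducible, but if they are nanocrystals, switch to slow addition and check each batch for uniform 0.8 to 1 µm crystals. Write down the addition time, pH, temperature and washes, and pool passing batches for the study. Save her remaining powder as a reference. Stronger than hers need not mean stronger than natural pigment, which carries lipids and can be more stimulatory, so compare them at equal heme doses before assuming a bias either way.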